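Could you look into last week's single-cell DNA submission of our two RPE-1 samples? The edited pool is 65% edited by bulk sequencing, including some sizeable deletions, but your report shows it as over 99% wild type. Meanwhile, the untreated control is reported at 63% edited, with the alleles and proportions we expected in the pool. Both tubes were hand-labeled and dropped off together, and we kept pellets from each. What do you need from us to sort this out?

This looks very much like a sample swap, since the control shows the alleles and editing level expected of your pool. Missed large deletions couldn't put those edits into untreated cells. The results alone don't tell us whether it happened during labeling, our processing or sample sheet entry.

Please send the submission ID, the exact wording on each tube, any photos or labeling notes, and the bulk allele table. We'd also like part of each retained pellet, labeled with two identifiers, and to know whether they were set aside before or after the submission tubes were filled. On our side, we'll need to check the intake records and index assignments.

PCR and Sanger sequencing across the cut site in both pellets is the quickest confirmation, and you can run it yourselves if that's faster. If the pool is edited and the control is wild type, we can reassign the data and issue a documented correction, with no rerun needed. If the pellets are reversed too, the mix-up probably predates drop-off, so genotype the cultures or frozen stocks before using them again.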